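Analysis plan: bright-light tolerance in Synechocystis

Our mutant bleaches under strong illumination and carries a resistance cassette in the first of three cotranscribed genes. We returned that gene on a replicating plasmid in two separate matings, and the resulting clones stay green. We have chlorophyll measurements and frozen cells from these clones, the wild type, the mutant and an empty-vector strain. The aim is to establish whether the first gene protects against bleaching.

Before assigning protection to this gene, we will measure both downstream transcripts by RT-qPCR in all assayed cultures. We will also test the green clones for repair, using chromosomal primers outside the cloned region, and for integration, using vector-to-chromosome junction PCR.

Even a replicating plasmid can revive downstream expression, apparently through recombination, and every clone may be affected. The empty vector lacks the shared sequence needed to reveal this. How often it happens is unknown.

If downstream genes remain silent, the supplied gene suffices for rescue. If their expression returns, we will credit only the operon.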